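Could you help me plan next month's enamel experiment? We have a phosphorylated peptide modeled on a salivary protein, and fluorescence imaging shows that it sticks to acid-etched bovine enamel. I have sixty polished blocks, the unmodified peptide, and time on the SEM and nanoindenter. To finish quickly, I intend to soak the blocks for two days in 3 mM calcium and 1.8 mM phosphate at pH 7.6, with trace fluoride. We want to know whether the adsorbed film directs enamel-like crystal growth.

Make artificial saliva your main medium and allow about six days. Your proposed bath is so supersaturated that mineral will probably precipitate by itself and bury coated and uncoated blocks alike. Neither the fluoride nor the aligned crystals underneath will guarantee order, so you could end up discarding a good peptide.

1. Choose an artificial saliva and write down what it contains. Keep your concentrated bath only as a second arm.

2. Hold both liquids at 37 °C for a day with no blocks. Look for sediment and read extinction at 405 nm, frequently during the first hour. A climb suggests bulk precipitation, and a later drop can mean crystallization. If the saliva precipitates, bring down its calcium, phosphate or pH and retest. Do not assume that your bath would be stable at half strength.

3. Assign etched blocks in each arm to phosphorylated peptide, unmodified peptide or no coating. Reserve sound and etched blocks as hardness references.

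4. Incubate at 37 °C with fresh medium every day, removing blocks on days three and six. Conversion in a tube can take under an hour, but rebuilding a surface takes days.

5. Inspect the controls first, and judge the peptide in the medium that leaves them with little new mineral.

6. Image cross-sections for parallel crystals that continue from the enamel. Diffraction peaks for hydroxyapatite would not establish this.

7. Indent the blocks and compute hardness recovery as (treated − etched)/(sound − etched). An effective coating can restore most of the loss, while controls should regain very little.

If disorder appears everywhere, revisit the medium before blaming the peptide. If a thin aligned layer appears only with the coating, keep incubating.

Treat these times as starting points, since the evidence covers a single peptide family in vitro. Your two arms will show whether the medium matters, although they cannot separate lower supersaturation from inhibitors in the saliva.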